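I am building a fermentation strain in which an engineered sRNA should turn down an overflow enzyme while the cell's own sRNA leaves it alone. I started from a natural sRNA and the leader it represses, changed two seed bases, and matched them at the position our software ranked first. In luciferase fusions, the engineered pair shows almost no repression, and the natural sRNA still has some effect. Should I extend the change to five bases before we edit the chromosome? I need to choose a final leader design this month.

Keep the two-base change for now, and find out how many places the seed binds. If it binds the leader twice, you have converted only one contact. That could explain both the poor knockdown and the lingering response to the natural sRNA, and a larger swap at the same position would leave the other contact unconverted.

1. Hide the first-ranked site and rerun the prediction over the full leader and first codons, using about a dozen sRNA bases around your change. Accept wobble pairs and weak hits, and inspect the sequence yourself.
2. Sketch each pairing and pick substitutions that fit the engineered seed without disturbing local structure or the translation initiation signals.
3. If there is a second candidate, add a fusion changed only there and one carrying all four substitutions.
4. Measure these and your two existing fusions with empty vector and each sRNA. For each fusion, repression is its empty-vector signal divided by its signal with sRNA.

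Integrate the leader that obeys the engineered sRNA, escapes the natural one and retains enough basal expression. If none does, revisit folding, the predicted site and whether regulation is direct.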